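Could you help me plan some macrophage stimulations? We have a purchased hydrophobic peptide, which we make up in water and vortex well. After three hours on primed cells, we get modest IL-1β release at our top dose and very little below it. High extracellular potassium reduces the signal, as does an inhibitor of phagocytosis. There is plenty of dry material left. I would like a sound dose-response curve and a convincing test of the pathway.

Data like these can arise when a peptide never fully dissolves. Little is available in solution, so it seems weak, while macrophages engulf the suspended particles and activate NLRP3. Vortexing, warming and topping up with DMSO may all leave those particles intact.

1. Calculate GRAVY. A strongly positive value supports the suspicion.
2. Most importantly, start again with dry material and neat DMSO. For a 1 mM stock, add a volume in µL equal to 1,000,000 × net peptide mass in mg ÷ molecular weight.
3. Prepare 100× doses in DMSO, dilute them 1:50 in serum-free medium, and transfer 50 µL onto cells in 50 µL. Match the resulting 1% DMSO in controls and verify tolerance.
4. Expose primed cells to roughly 0.1–10 µM for three hours, with several doses at or below 1 µM. Read LDH alongside IL-1β. Work where the curve is still rising, since cell death may depress IL-1β at the top.
5. View old and new working dilutions at 200×, alongside vehicle and a soluble peptide. Microparticles should be absent from the new ones, though this cannot exclude nanoparticles.
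6. Centrifuge 100 µL of each stock for five minutes at 100 × g. Take off the top 80 µL and bring the rest back to 100 µL in its own solvent. Assay equal volumes of top, bottom and unspun material. Loss from the top with enrichment below ties activity to insoluble matter.
7. Give 2 µM MCC950 an hour before each preparation, with nigericin as the positive control. Suspect an artefact if only the particulate response falls. Your phagocytosis inhibitor, like a cathepsin B inhibitor, can suppress either response.
8. Verify mature 17-kDa IL-1β on an immunoblot.

This advice rests on inhibitor work with candidalysin from one supplier in one cell line, and findings elsewhere are mixed. Use these checks to establish whether it applies to you. If your peptide demonstrably dissolves in water, water is fine.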